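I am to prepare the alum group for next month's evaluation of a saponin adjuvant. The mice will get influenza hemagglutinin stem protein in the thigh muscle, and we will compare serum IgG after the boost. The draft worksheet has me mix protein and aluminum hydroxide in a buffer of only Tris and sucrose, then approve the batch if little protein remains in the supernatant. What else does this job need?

Two alum preparations can each bind over 90% of this protein at the same pH and still differ in potency. Mice make more antibody and are better protected when the Tris–sucrose contains 140 mM NaCl than when it has none. Salt might act by clumping the gel particles.

My supernatant test would therefore approve a weak control and make the saponin look better than it deserves. I will bring the finished mixture to 140 mM NaCl, record binding in that buffer, and judge the benchmark by the animals' IgG.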